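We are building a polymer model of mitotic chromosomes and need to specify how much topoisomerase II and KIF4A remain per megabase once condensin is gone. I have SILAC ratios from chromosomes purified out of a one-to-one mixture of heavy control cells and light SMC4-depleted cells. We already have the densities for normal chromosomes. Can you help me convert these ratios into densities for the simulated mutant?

Those ratios probably do not measure protein per megabase. Without condensin, chromosomes appear fragile, and losing about half during purification would halve your densities. Histone rescaling alone may not recover usable values.

Prepare fresh chromosomes from each population separately, quantify their DNA with PicoGreen before SDS is added, and mix equal masses. Check that core histones are balanced, then multiply each normal density by R_protein/R_H4, taking R as mutant/control. Fragility is inferred from one cell line, and these values describe only surviving chromosomes, so compare DNA yields and image both proteins in intact cells.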